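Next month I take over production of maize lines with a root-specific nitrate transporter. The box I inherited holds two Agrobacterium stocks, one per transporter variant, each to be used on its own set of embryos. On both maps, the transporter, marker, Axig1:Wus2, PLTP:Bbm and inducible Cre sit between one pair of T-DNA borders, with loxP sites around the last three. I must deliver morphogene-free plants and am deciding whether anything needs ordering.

Does Wus2 need a stronger promoter? It would if one culture supplied the morphogenes and another the transporter, because WUS would have to stimulate neighbouring cells, and Axig1 can be too weak for that. My two stocks never meet, though, and each carries everything on a single T-DNA. The cell that regenerates makes its own WUS, which is the job Axig1:Wus2 does well. I need no new vector. I will infect as usual, induce Cre, and keep plants in which PCR shows the transporter present and the morphogenes gone.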